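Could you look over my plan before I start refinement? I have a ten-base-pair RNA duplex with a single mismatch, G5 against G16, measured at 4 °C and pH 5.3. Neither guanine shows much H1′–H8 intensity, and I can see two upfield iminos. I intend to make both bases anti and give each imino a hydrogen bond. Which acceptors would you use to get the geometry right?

Start instead from a Hoogsteen pair flipping between syn–anti and anti–syn. Flipping can broaden away the strong syn NOE, and cold acid can keep an unbonded imino visible. Use the syn base's O6 and N7 as acceptors for the anti imino and amino, respectively, leaving the syn imino exposed.

This remains a hypothesis until you trap it. Put N1-methylguanosine at position 5 and look for its C8 roughly 4 ppm downfield of helical anti values. If the syn imino also vanishes while the others barely shift, refine each orientation separately.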